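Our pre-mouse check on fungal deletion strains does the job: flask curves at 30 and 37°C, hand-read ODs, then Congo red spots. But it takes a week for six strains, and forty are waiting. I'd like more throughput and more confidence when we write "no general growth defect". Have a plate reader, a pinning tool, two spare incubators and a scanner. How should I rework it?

I'd move the curves into 96-well plates, pin the stress tests alongside them, and decide beforehand what counts as a defect. Three independent runs of all forty should take about three weeks.

Fill the outer wells with medium and use the inner sixty for forty mutants, parent replicates, blanks and known slow and temperature-sensitive controls. Assuming these are yeasts, start at OD600 0.05 in 150 µl and read every 15 minutes for 24 to 48 hours with shaking. Run YPD at 30 and 37°C and minimal medium at 37°C, using fresh colonies and a new layout for each repeat. Include two strains you've measured in flasks, since aeration is poorer in wells.

From the same overnights, pin fivefold dilutions onto YPD at 30 and 37°C, and at 38 and 39°C in your spare incubators. Healthy mice approach 38°C every night, and a strain that looks normal at 37°C can fail a degree higher. Add your usual Congo red, 1 M NaCl and minimal agar, with the parent on every plate, and scan at 24 and 48 hours. Keep the dilutions, because heavy spots hide modest defects.

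Extract growth rate, lag and yield relative to the parent on the same plate. Pass a strain when the 95% confidence interval for its rate, calculated across independent runs, lies within your margin, say 10%, and lag, yield and 38°C spots are comparable. Report that margin and the conditions, listing stress sensitivities separately. Borderline strains can go into flasks or a competition against marked parent, which detects smaller costs. If a strain falls behind on the warmer plates, run curves from 36 to 39°C with the parent and a complemented strain.

Before the first run, grow a whole plate of parent to reveal position effects and noise. Verify incubator and well temperatures with a calibrated probe, aiming for ±0.2°C, since a one-degree error could hide a defect. Check each mutant under the microscope too, since clumps and filaments distort both ODs and mouse inocula.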